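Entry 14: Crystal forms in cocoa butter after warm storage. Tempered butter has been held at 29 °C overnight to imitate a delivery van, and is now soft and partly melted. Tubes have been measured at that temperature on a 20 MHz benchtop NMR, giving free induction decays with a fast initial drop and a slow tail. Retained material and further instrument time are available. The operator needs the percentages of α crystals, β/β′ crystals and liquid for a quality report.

A quick fit with one function per phase may name α as the main crystal form even when nearly all the solid is β/β′. The likely reason is that the α Gaussian collects whatever a single sinc cannot describe. Distrust α time constants of 8–10 µs.

1. Remeasure replicate tubes, acquiring 100 µs of FID and then CPMG echoes until the liquid has decayed.
2. Restrict α to exp[−½(t/T)²], with 20 evenly spaced T values across 11–13 µs.
3. Give β/β′ 40 functions exp[−½(Bt)²]·sin(At)/(At), with A evenly spaced across 0.145–0.190 rad/µs. Fix B after minimising residuals for well-tempered butter (expect 0.060–0.067 µs⁻¹).
4. Add three sets of 100 log-spaced exponentials: 17–45 µs for further β/β′, 50 µs–2 ms for semisolid, and 2 ms–1.2 s for liquid.
5. Solve for amplitudes alone by non-negative least squares. Divide each class sum by the total, listing semisolid separately.

The fractions are semi-quantitative, and a few percent of α may still be spurious. Validation is limited, so check representative samples by X-ray diffraction.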